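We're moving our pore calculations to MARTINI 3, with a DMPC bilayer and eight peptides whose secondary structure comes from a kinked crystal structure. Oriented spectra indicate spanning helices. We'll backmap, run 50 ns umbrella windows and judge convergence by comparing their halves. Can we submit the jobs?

Both halves descend from one setup, and agreement cannot test a choice that never varied. In vesicle fusion assays, replicates can match while swapping which vesicles carry the dyes changes the signal, possibly because dye transfers without fusion.

Your unswapped choice is the kink, which could make pores look too costly. In MARTINI 2, a hinge can trap U-shaped peptides through backmapping, adding tens of kJ/mol despite apparent convergence. Labs' results are mixed even there, and for MARTINI 3 this is only a suspicion.

Start with a continuous helix, which your spectra support, and prepare a hinged pilot alongside. Count U-shaped and spanning peptides before and after backmapping, and compare the profiles. If the hinge matters, its U shapes should persist and its profile should lie higher.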